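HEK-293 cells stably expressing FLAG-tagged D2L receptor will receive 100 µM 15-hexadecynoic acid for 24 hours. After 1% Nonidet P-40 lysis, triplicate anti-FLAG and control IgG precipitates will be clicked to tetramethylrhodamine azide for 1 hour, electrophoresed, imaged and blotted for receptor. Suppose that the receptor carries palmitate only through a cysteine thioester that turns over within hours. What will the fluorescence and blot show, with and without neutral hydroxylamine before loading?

Cells activate 15-hexadecynoic acid to its CoA ester and transfer it to cysteines much as they do palmitate. Because the probe is present throughout, turnover within hours helps labelling: unlabelled palmitate is replaced repeatedly, and the receptor approaches a steady level of probe occupancy. Clicking then attaches rhodamine to the fatty chain, leaving the thioester as the dye's only link to the protein.

A day with 100 µM fatty acid could alter receptor abundance or delivery to the surface. To change the expected pattern, however, it would have to remove most of the receptor or keep it from the acylating enzymes. This is an ordinary labelling dose in serum-containing or albumin-containing medium, and modest shifts are much likelier. Detergent lysis recovers internal as well as surface receptor, and hydroxylamine is applied after the cells have been lysed, so any such shift affects both treatments equally.

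Label could also be lost to thioesterases in the lysate or to harsh sample preparation. Loss would have to be nearly complete to erase the band, which is unlikely with cold precipitation and a one-hour click reaction. Gentle warming in sample buffer with little reducing agent preserves the thioester and avoids the aggregation that boiling causes in this kind of receptor.

Without hydroxylamine, the anti-FLAG precipitates should show fluorescence matching the receptor bands on the blot, probably a broad glycosylated species with some immature or dimeric material. With neutral hydroxylamine, the thioester will be cleaved and that fluorescence should fall to near background, while the blot shows essentially the same amount of receptor at the same position. The control IgG lanes should show neither specific fluorescence nor receptor under either condition, although antibody chains may appear on the blot.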